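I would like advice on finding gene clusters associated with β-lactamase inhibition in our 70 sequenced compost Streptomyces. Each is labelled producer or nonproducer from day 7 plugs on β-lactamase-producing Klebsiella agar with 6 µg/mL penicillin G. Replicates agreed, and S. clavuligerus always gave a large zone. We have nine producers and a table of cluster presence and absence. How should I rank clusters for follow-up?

Secure the labels before ranking anything. Your nonproducers may include weak producers, probably because partly inhibited enzyme still copes with 6 µg/mL penicillin. A relevant cluster would then appear in both groups and slip down the ranking. Agreement among replicates and a strong control cannot exclude this.

Repeat the assay from soy agar at days 7–8, adding other ages if practical, on 0, 6 and 60 µg/mL plates. These need 0, 10 and 100 µL of 60 mg/mL penicillin G per 100 mL. Require inactive sterile plugs and a confluent lawn, lowering the top dose if growth thins.

Count penicillin-dependent zones as candidates, including those seen only at 60, and confirm them with methanol extracts in a solvent-controlled nitrocefin assay. Leave strains that clear without penicillin unresolved until that assay is done. Label those without zones "not detected."

Then rank clusters by enrichment among confirmed producers, allowing for relatedness. Nobody knows how often the low dose misses producers, so check how many labels change and whether your leading clusters move.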